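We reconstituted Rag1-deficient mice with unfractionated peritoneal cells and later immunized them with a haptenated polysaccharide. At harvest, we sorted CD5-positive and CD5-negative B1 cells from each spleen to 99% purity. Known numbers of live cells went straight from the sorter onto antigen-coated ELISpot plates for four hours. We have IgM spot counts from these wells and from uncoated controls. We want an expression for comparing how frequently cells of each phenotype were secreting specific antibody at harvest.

The natural first move is to divide spots by cells plated and compare the two fractions. Following the cells from sorter to readout shows that this is correct here.

1. Suppose a well receives N cells, of which a fraction p belongs to the other subset. If the intended cells secrete with frequency r and the others with frequency s, the expected spot count above background is N × [(1 − p) × r + p × s].

2. Allow time to pass. If the contaminants expand g times as much as the intended cells, their share becomes q = p × g / (1 − p + p × g). For illustration, p = 0.01 and g = 20 give about 17%. Loss of CD5 could shift the composition further.

3. Consider when that matters. Sorted B1a cells left for weeks in a lymphocyte-deficient host can give way to a mixed population, masking a difference between subsets. One must then count both subsets in every recipient and relate specific IgM to each count. The evidence is sparse and not all laboratories agree, so check endpoint staining whenever you use that design.

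4. Locate the sort in the present experiment. It came after the time in the host, and only four hours before readout. That leaves no time for meaningful outgrowth, so g is about 1 and q stays near 0.01. The question also concerns phenotype at harvest, which is exactly what the sorter selected.

5. Substitute this value. Spots above background divided by N equal 0.99r + 0.01s, so sorting impurity shrinks the difference between fractions by only about 2%.

6. Calculate frequency = (spots in coated wells − spots in matched control wells) / live cells plated. Average the replicate wells, then compare the fractions with a paired test, using the mouse as the unit.

The ordinary comparison answers the question as asked.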